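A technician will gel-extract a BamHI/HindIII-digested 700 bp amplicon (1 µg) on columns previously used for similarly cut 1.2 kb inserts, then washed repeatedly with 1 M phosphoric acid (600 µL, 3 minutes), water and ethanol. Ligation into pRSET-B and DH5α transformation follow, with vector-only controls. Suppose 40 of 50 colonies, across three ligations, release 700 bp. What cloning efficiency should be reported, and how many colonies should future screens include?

The reused silica could supply DNA as well as bind it. Any surviving 1.2 kb insert has the same BamHI and HindIII ends as the new fragment and would ligate readily, and vector-only controls would not reveal it unless they received eluate from a used column. To account for even one colony in fifty, however, it would need to be present at roughly ten nanograms or more of intact DNA, against several hundred nanograms of recovered amplicon. Repeated acid and water washes should leave far less, and acid depurination further reduces the clonability of what remains. A carried-over insert would also release 1.2 kb, so it could not inflate the count of 700 bp positives.

The cleaning reagents could also affect the new fragment. Residual phosphoric acid could depurinate it, and residual ethanol could hinder ligation. Yet the acid is very soluble and is rinsed out before the sample arrives, after which binding buffer, wash buffer and a drying spin intervene before elution. Silica itself tolerates brief acid exposure well. Any small loss of binding capacity matters little for a 1 µg load, and poor recovery would already be reflected in the observed result. The ten negatives are more plausibly ordinary background from uncut or singly cut, religated vector, which the vector-only plates can help confirm.

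The cloning efficiency should be reported as 80% of screened colonies carrying an insert of the expected size (40 of 50, with a 95% confidence interval of about 67–89%). At that rate, the chance of finding at least one positive is 96% with two colonies, 99.2% with three and 99.8% with four. Four colonies per ligation is a sensible routine screen, still giving nearly 99% at the lower confidence limit. The chosen clone should be sequenced, as with any PCR-derived insert.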